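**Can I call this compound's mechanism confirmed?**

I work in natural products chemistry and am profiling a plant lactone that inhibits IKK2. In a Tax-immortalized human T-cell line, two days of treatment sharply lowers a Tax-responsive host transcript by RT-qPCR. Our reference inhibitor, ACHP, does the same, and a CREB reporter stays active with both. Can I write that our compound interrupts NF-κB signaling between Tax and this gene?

**Best answer:** You first need to know how much Tax protein survived treatment. Tax can depend on NF-κB for its stability in T cells, so your lactone and ACHP might both lower the transcript by removing its inducer. CREB reporters can stay active with little Tax. The evidence comes from a few lines and labs disagree, so test yours.

Split each culture at harvest between RNA and a Tax western in the linear range. If Tax holds steady, this concern disappears.

If it drops, you need an untreated comparison with equally little Tax. Move to a transfectable T-cell line, titrate Tax plasmid at constant total DNA, and plot target induction against Tax protein. Treat parallel transfections and compute (treated fold change − 1) / (untreated fold change at matching Tax − 1). Values far below one support your mechanism in that system, while values around one are compatible with depletion alone. This requires clear induction in the matched control.

Meanwhile, write that the compound lowers the transcript through reduced signaling, reduced Tax, or possibly both.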